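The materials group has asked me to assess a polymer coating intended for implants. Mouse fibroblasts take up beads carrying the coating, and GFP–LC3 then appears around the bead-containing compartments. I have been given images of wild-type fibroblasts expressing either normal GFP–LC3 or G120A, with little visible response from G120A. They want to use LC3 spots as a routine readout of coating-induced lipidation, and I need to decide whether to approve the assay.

Spots like these arise whenever fluorescent LC3 becomes concentrated, whether through lipid attachment, protein binding, or aggregation. G120A cannot be lipidated, but the untagged LC3 in these fibroblasts can, and it might win the available sites. The mutant could thus look unresponsive even if the beads can recruit unlipidated LC3. My deciding experiment must use cells that cannot lipidate any LC3.

1. I will obtain Atg5-knockout fibroblasts and their parental line, and check by immunoblot that LC3-II is absent from the knockout even with chloroquine.
2. I will introduce the two reporters separately into both lines.
3. Each combination will receive vehicle, beads, or two hours of starvation, giving twelve groups. Only parental cells with normal GFP–LC3 should respond to starvation.
4. I will calculate induction as treated minus vehicle puncta per cell within each combination. Knockouts build up p62, which can gather unlipidated LC3 into aggregates, so they cannot share the parental baseline.
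5. I will costain the bead compartments to confirm that they form in both lines and that the spots lie on their membranes.
6. I will wash out soluble protein with saponin and blot the remainder for endogenous LC3, using a membrane protein as the loading control. Bead-dependent retention of LC3-I without LC3-II in knockouts would support association without lipidation. Retention in parental cells too would argue against a knockout artifact.

If both reporters respond in knockouts, I cannot approve spots as a measure of lipidation, although lipidated LC3 may be preferred when available. If the response is restricted to normal GFP–LC3 in parental cells, and knockouts still form the compartments, the assay has support. If knockouts recruit only the normal reporter, I must investigate residual or ATG5-independent lipidation.

This kind of masking has little evidence behind it, and competition is only a proposed cause. The coating may well act through lipidation, but I will withhold approval until I have the knockout counts.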